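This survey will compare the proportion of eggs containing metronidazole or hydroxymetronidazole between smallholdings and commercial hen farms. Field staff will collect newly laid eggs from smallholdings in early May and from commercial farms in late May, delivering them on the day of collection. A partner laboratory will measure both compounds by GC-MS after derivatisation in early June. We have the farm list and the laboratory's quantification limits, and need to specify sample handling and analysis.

The natural first choice would be to chill everything until June and count the positives. However, a month at 4 °C can leave under half of the drug and about a quarter of its metabolite. Smallholding eggs would wait longest and look misleadingly clean. The loss precedes extraction, so it affects GC-MS as much as any other instrument.

We will therefore homogenise eggs individually on delivery, freeze single-use portions at −20 °C immediately, and measure them within a month.

Should a month's chilling become unavoidable, we will multiply the lowest concentrations of interest by 0.40 for metronidazole and 0.25 for hydroxymetronidazole. If either approaches its quantification limit, we will adopt a more sensitive preparation. Validated matrix-matched calibration will extend from below those predictions to above the expected starting levels.

Because these factors are thinly supported, they will guide planning only. Before fieldwork, we will assay egg from dosed hens in replicate before and after storage, calculating retention as stored divided by initial concentration.

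All results will carry their storage conditions. Samples refrigerated for weeks will be reported separately, with negatives considered inconclusive.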